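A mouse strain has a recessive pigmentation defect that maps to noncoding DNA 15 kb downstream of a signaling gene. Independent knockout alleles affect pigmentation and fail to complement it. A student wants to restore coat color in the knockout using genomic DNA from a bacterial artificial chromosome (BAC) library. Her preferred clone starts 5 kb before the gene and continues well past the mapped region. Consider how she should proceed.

Genetic mapping reveals where strains differ, while leaving their shared regulatory elements undetected.

**1. Why might her clone fail despite containing the mapped region?**

The downstream variant suggests regulation from a distance. Other essential enhancers could lie far away in either direction, and her clone omits everything more than 5 kb upstream. Failure would therefore not exclude the gene.

**2. What should she try first?**

She should cover long stretches on both sides. If no single BAC does so, she can co-inject overlapping clones, verify that they have joined correctly, and compare several independent lines with lines carrying each clone alone. The starting figure of 25–40 kb per flank comes from one worm locus. Mouse enhancers can lie much farther away, so she should go wider where possible.

**3. What follows if only the combination restores color?**

She should trim each end to learn what is necessary, and disrupt the target gene within the transgene to exclude rescue by a neighbor. Success alone cannot distinguish added enhancers from protection against silencing.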